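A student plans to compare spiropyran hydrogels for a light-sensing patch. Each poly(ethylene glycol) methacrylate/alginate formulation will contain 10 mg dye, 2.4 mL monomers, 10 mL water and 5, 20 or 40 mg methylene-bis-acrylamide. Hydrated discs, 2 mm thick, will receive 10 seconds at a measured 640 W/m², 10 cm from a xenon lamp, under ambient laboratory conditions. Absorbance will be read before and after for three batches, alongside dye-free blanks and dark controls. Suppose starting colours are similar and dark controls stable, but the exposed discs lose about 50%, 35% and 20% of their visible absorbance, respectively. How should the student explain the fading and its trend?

In a water-rich gel, some dye exists as the open, coloured merocyanine. Visible light closes it to colourless spiropyran, a rearrangement that needs room for the molecule to twist.

The dye also switches thermally, and dark controls would not reveal lamp heating, so its size is worth estimating. Ten seconds at 640 W/m² delivers 0.64 J/cm². A watery disc 2 mm thick needs roughly 0.8 J/cm² to warm by one degree, so even complete absorption would raise its temperature by only about 0.8 °C. That is far too little to remove 20–50% of the colour in seconds, and it would be similar in every formulation.

The stable dark controls exclude spontaneous fading, the blanks account for the matrix, and similar starting colours indicate comparable light absorption.

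The student should attribute the fading to **light-driven conversion of merocyanine to spiropyran, with less conversion in ten seconds as cross-linking increases**. The likely reason is that more methylene-bis-acrylamide makes a tighter network, restricting the movement needed for ring closure. The 5 mg formulation is the most responsive.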